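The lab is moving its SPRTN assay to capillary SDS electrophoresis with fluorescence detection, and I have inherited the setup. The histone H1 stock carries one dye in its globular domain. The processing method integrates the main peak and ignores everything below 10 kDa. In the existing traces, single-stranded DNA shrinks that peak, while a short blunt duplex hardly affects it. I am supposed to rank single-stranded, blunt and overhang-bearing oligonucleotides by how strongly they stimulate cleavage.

What has to happen for a molecule to leave that peak? With the dye in the core, it must lose enough mass to migrate separately. Short blunt duplexes mainly make SPRTN shave about 2 kDa off the C-terminus, leaving around 90% of H1. That product may fall inside the same integration window, and the unlabeled peptide gives no signal. I would be ranking depth of cutting as much as speed. The response to single strands does not test for this.

1. Above all, I need new substrate, with its only dye on a cysteine at the last position of the C-terminal tail. Then even a shallow cut subtracts from the parent peak.
2. I will purify away unreacted dye and inject a dye-only blank to locate any residue.
3. I will start with 2 µM SPRTN, 1 µM H1 and 2.7 µM oligonucleotide at pH 7.4, 150 mM NaCl and 30°C, quenching aliquots across two hours. I will use purified duplexes and run controls with no DNA, no enzyme and catalytically dead enzyme.
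4. The 10 kDa cutoff has to go, along with any cleanup that discards peptides. I do not know whether this capillary separates a 2 kDa peptide from free dye, so I will check with a labeled standard. If it fails, I will scan unstained Tris-Tricine gels with the front retained.
5. Any product peak that grows beyond the controls will count as activation. Its rise should accompany a fall in the parent peak.
6. I will correct parent areas for injection with an internal standard, divide by time zero, and fit F(t) = P + (1 − P)exp(−kt). P is the plateau, and the initial rate k(1 − P) sets the ranking.

Product sizes and SPRTN autocleavage, checked on a stained gel, get their own entries. The ranking will apply to these DNAs, this salt and unmodified H1, since polyubiquitinated substrates can be cut far faster.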